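To list the worms that a microsporidian parasite can infect, you offer each species its spores. Use spores from the freezer and a marginal host may drop off your list, although the control host still gets infected. They have probably weakened, through cold or simply through time.

To learn how the signalling protein Wnt3a travels, you examine culture medium. Use heat-treated serum and you'll find less riding on its carrier, which the heat has probably damaged. Both times, customary handling removes something delicate and leaves the rest looking fine.

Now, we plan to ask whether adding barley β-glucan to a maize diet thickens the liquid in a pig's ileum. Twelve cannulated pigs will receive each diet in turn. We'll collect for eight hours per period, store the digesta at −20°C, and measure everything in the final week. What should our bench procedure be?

Again a temperature excursion separates the living system from the measurement, and sensitive structures may not come through it. Our vulnerable component is dissolved β-glucan, which probably clumps on freezing. Just thaw and spin, and nearly the entire diet effect can go missing, like that marginal host.

Neither example would tell you this, but heating can reveal what the freezer has hidden. Split each supernatant. Leave half alone, and heat half, sealed, at 80°C for 10 minutes. Mix, cool, and measure both at one temperature and shear rate. Do that for the plain maize samples as well, since heat about doubles control readings. Then report both sets, comparing heated with heated.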